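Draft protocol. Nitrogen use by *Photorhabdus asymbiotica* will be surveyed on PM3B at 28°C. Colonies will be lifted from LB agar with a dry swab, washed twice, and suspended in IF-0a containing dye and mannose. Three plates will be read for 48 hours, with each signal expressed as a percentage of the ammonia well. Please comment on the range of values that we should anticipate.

Comments. Nitrogen carried over from LB is the customary objection, and the two washes deal with it. More serious is that the draft takes two things on trust from general practice, namely the base medium and the reference nutrient. An unsuitable base lowers every reading, and a reference that the organism can't use leaves nothing to measure those readings against.

IF-0a is reported to inhibit growth and respiration in *Photorhabdus*, although nobody has established how. The strains tested, admittedly few, also fail to use inorganic nitrogen. Anticipate faint curves and an ammonia well near background. Real nitrogen sources could be missed, and the percentages would be erratic because their denominator is mostly noise. Please revise as follows.

1. Replace IF-0a, including in the washes, with ammonium-free modified M9 at pH 6.8. Add Dye Mix A to 1× in the final mix.
2. Supply 20 mM D-mannose. Omit Casamino Acids, which belong at 0.05% in carbon plates only and would put nitrogen in every well here.
3. Drop ammonia as the reference. Check beforehand that glutamine or glutamate gives more colour than no nitrogen, and use that as the positive control.
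4. Adjust the cells to 85% transmittance, dilute 1:100 in the same mix, and dispense 100 µL per well.
5. Call a source positive only if its replicate curves consistently exceed the negative control.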